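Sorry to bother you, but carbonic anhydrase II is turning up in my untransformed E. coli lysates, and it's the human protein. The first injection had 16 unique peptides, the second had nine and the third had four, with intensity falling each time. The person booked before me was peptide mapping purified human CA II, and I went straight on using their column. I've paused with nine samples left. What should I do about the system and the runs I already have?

This is almost certainly carryover from the previous user's CA II, given the steady decline. Your three runs are probably usable.

Before restarting:

- Wash the needle and loop with strong wash solvent, then run two or three sawtooth gradients from 5% to 80% acetonitrile in 0.1% formic acid through the trap and column. Cycling usually clears peptides better than one long hold.
- Re-equilibrate and run a fresh blank with your normal method. Extract the strongest CA II peptide ions, since they persist after identifications disappear. Resume once they are near background.
- If they persist, run a gradient with the needle and loop bypassed. Remaining signal points to the trap or column, so replace the trap first. A clean run points to the autosampler, so ask the instrument manager to check the needle seat and rotor seal.

Search all twelve runs with human CA II in the contaminant database, and remove it before normalisation. E. coli's own carbonic anhydrases are too different to be confused with it.

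Keep the first three runs if their E. coli identifications and intensities match the other nine. If you have spare digest, reinject the first sample at the end, as it was the most exposed to ion suppression. If these are negative controls for CA II expression, rerun all three before any expressing samples.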